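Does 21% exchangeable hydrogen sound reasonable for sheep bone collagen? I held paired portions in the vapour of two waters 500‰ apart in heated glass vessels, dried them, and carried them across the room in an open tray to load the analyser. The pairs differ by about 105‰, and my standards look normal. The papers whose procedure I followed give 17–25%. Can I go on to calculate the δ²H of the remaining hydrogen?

The usual check is against 17–25%, and its flaw is that those figures come mostly from offline work. They mislead for evacuated online equilibration at 60°C for two hours, where about 6% is typical. Your samples were equilibrated separately and moved through air, so the offline range is the right comparison, and 21% fits.

Go ahead with δnon-exchangeable = (δtotal − f × δexchangeable) / (1 − f), taking δexchangeable = α(δwater + 1000) − 1000 and stating your fractionation factor α. Fractions vary between laboratories, so check f for every sample.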